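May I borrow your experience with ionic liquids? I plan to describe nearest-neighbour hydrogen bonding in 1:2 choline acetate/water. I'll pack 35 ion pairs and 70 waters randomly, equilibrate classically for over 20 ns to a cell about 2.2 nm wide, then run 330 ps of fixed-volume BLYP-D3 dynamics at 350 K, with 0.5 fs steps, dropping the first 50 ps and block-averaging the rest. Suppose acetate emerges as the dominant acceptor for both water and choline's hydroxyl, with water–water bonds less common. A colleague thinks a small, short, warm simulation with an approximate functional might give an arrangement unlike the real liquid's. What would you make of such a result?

Let's start by counting donors and acceptors. We have 140 water hydrogens and 35 choline hydroxyls, making 175 strong donors. There are 70 acetate oxygens, each able to accept roughly two or three hydrogen bonds, so acetate has room for most of them. A charged carboxylate is also a stronger acceptor than water or an alcohol. Both chemistry and stoichiometry therefore favour the supposed result.

Now we can ask whether the box is too small or the run too short. Half the cell is 1.1 nm, while hydrogen-bonded oxygens sit about 0.27 nm apart, so first neighbours fit comfortably. Our composition gives a density near 1.09 g/cm³, which is sensible. The 280 ps of production won't fully rearrange a viscous ionic network, and some memory of the classical structure may survive block averaging. But we've had over 20 ns of mixing, and we're averaging over many local environments. To reverse the ranking, the starting structure would have to misassign a large share of partners, and in favour of the acceptor we independently expect to win. Steady populations across blocks and visible partner exchange would be further reassurance.

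What about the functional and temperature? BLYP-D3 tends to overstructure water somewhat, and 350 K loosens bonds relative to room temperature while helping sampling. We might expect shifts of a few hundredths of an ångström in distances and modest changes in coordination numbers. Neither effect is likely to erase the preference for a charged acceptor when so many are available.

So we'd accept the result as a credible picture of nearest-neighbour bonding: water and choline's hydroxyl donate mainly to acetate, with water–water bonds secondary. We'd report populations for 350 K with the geometric bond definition and block uncertainties. Your colleague's concerns would matter much more for long-range domains, diffusion or precise room-temperature lifetimes, but they are unlikely to overturn this local ordering.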